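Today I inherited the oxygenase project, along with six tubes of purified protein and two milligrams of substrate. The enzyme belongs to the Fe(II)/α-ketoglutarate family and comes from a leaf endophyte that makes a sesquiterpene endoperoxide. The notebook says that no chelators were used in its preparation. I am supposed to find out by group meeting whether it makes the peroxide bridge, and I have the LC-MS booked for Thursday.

Most people would add 50–100 µM Fe(II) and search for the expected mass. But loose iron can rearrange a peroxide without changing its formula, so I might spend my substrate making the wrong isomer. My protein probably still holds metal, so my first tube gets no extra iron. A second gets 100 µM FeSO₄ purely for comparison. I will avoid acid when stopping them and distrust any equal-mass peak that takes over in the second. The precedent is slim, so I will also see whether Fe(II) and ascorbate convert the first tube's product without protein.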